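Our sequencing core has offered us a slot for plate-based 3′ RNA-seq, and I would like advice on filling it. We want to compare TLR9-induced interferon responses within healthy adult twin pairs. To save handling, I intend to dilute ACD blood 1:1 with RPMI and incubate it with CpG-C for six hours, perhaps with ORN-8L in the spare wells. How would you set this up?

Use isolated mononuclear cells (PBMCs) for the TLR9 question, unless you can first show that your blood assay delivers interferon. CpG-C earned its reputation in isolated cells. In the culture you describe, both it and ORN-8L are likely to switch on chiefly IL-1/NF-κB genes, leaving hardly any interferon signal to compare between twins.

If whole blood is essential, replace these oligonucleotides with the small molecule R837 or R848. Either gives an interferon signature there, although you would then be studying TLR7 or TLR7/8, and R848 is also inflammatory.

Not every group sees the same pattern, and the evidence is slim, so spend a few wells checking. Split several donations into blood and PBMCs, and test a dose range of each endotoxin-free oligonucleotide. Include medium, R848 for interferon production, and recombinant IFN-α for responsiveness. Calculate what percentage of IFIT1, ISG15, MX1, and RSAD2 rise twofold or more over matched medium, then score IL1B, IL6, TNF, and CCL3 separately. Commit the twins' samples to a preparation in which the interferon set clearly responds.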